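Small, dense and full of vacuoles is how adult lung organoids can look after a strong push towards the gas-exchanging cell type. Their markers are excellent, yet they resist separation into intact cells, and the reason is unknown. Leaving their growth signals in place gives a more workable, though mixed, culture.

In subtractive hybridization, which enriches sequences more plentiful in one sample than another, prolonging the first incubation sharpens the selection. It also drains the free strands that must pair afterwards, so no library may result. The mechanisms need not be related, but both procedures can be overdone while an interim measure keeps improving.

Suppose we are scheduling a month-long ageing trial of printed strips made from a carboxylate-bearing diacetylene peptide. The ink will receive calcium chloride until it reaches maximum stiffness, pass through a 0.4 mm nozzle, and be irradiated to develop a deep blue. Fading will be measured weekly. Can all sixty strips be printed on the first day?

Ink stiffness is our interim measure, like the markers or the selection, and blue polymer is the harvest. Maximizing one may shrink the other, committing a month to needlessly pale strips.

Suppressing charge with acid can reduce polymerization of such peptides, apparently by disturbing the packing it requires. One glutamate-bearing amphiphile works best as an ungelled solution at pH 7. Calcium also offsets charge, but its effect needs checking, so print only after this pilot.

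1. Prepare about 5 mM peptide at pH 7 without added salt.
2. Prepare comparisons at pH 5 and 9, and at pH 7 with low and full calcium.
3. Irradiate for up to an hour, comparing absorbance integrated over 400–700 nm.
4. Choose the condition giving most polymer. If it is liquid, try a PEG matrix at that pH for shape, and confirm the colour before making all sixty.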